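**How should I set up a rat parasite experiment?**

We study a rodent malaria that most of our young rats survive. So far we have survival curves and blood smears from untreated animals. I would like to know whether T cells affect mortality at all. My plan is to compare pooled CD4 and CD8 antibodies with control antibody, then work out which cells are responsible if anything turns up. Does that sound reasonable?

**Best answer:** Your follow-up depends on the pooled antibodies showing something. Yet subsets can restrain each other's harmful activity, so animals missing both may fare better than those missing either. Add CD4-only and CD8-only depletion arms now, power the experiment for them, and test all three treatments against control by log-rank at 0.05/3. Track weight regain and late parasite clearance before ruling T cells out. The evidence comes from mouse viral infections and is mixed, so check whether your pooled arm actually outlives the single arms, using corrected comparisons.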